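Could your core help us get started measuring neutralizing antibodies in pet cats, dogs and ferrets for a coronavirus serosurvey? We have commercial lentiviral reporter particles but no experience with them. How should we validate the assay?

This is a workable project, and I'd start with a small pilot, then validate each species separately. Bring the core your particle datasheet, target virus, sample numbers and any reference sera so that support and biosafety approval, usually BSL-2, can be confirmed.

Assuming SARS-CoV-2, titrate the particles on 293T-ACE2 cells, using 10,000 to 20,000 per well in 96-well plates. Choose a dose in the linear range, ideally at least 100 times background. Heat sera at 56°C for 30 minutes, make duplicate threefold dilutions from 1:20, incubate with particles for an hour at 37°C, add cells, and read at 48 to 72 hours. Include particle-only, cell-only, positive and negative controls on every plate.

Set cutoffs with 30 to 50 negatives per species, ideally pre-2020 sera that include animals exposed to their own feline, canine or ferret coronaviruses. Test 10 to 20 confirmed positives if available, or spike a neutralizing antibody into negative serum to check recovery. Repeat a small panel on three days, aiming for titers within threefold.

Pet sera can inhibit nonspecifically, especially when hemolyzed, so retest positives against particles bearing an unrelated envelope. VSV-G is usual, but even heated ferret sera can neutralize it, which could make you discard true positives. Start with RdPro, a modified feline RD114 envelope, for ferrets, and try both for cats and dogs. For each species, accept a control that stays near 100% infectivity across dilutions of positive and negative sera.

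Confirm positives, along with some negatives, by ELISA or outsourced live-virus neutralization, since a few false positives matter at low prevalence. Reserve one particle lot for the survey and freeze single-use aliquots.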